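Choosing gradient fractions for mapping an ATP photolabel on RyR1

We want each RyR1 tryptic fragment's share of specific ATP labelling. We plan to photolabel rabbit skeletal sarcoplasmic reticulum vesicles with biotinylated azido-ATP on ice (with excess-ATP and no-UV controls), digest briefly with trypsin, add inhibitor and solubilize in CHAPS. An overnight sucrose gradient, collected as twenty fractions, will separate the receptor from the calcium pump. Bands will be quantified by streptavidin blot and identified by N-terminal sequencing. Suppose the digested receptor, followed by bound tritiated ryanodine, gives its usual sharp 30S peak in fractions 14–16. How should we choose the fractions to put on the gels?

Most people would pool 14–16, and for recovering the receptor core that would be fine. You want each fragment's share of the labelling, though, so the fractions must represent everything that was labelled on RyR1 before you cut it.

Some possible distortions are minor here. The photolabel is covalently attached, so it will not simply equilibrate off overnight as ATP would. Your inhibitor should limit further digestion, and the no-UV control will expose endogenous biotinylated proteins. The calcium pump does bind ATP competitively, so excess ATP will not distinguish it from the receptor, but it should sediment well above the 30S region.

The weak point is what ryanodine reports. It binds in the C-terminal pore, so the tritium locates assembled channel cores. Trypsinized RyR1 holds together remarkably well, but its pieces are now joined only by noncovalent contacts, and they face a night of dilution in CHAPS. A small peripheral fragment could leave without moving the peak noticeably at a resolution of twenty fractions, while taking a large share of the biotin with it. Also, if only a minority of receptors are photolabelled, those could come apart without affecting the tracer profile. Either way, the peak would give you clean bands with misleading percentages. This may well not happen, but a sharp 30S peak cannot exclude it.

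I would choose fractions by following the biotin. Run equal volumes of all twenty, plus the resuspended pellet and a sample of the load, on streptavidin blots alongside the excess-ATP series. Take forward every fraction containing competable bands, and sequence any outside the peak before assigning them, because the upper fractions will be rich in pump fragments. Then sum each RyR1 fragment's specific signal across the gradient. If receptor label turns up only in 14–16, pool those; if a light band cannot be identified, report your shares as applying to the 30S complex alone. I am quite sure that uncertainty justifies the few extra gels.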